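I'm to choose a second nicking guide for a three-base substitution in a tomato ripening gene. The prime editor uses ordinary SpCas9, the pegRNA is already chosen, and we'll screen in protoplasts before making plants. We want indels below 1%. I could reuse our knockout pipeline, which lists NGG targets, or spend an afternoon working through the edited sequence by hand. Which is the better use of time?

The pipeline decides what I get to see, using a standard set by the strongest performers. Whatever works less conspicuously will vanish as a class. Synapse counting has this trouble: insist on the usual marker, gephyrin, and real inhibitory synapses, particularly small ones, never enter the tally.

My gephyrin is NGG. For a knockout there are usually targets to spare, but a PE3b guide, which mostly waits for editing before it nicks, has to overlap my three bases. If no NGG is suitably placed, I'll be steered towards guides that nick unedited DNA too, and may pay in indels.

I'll do it by hand, then, and include NAG, which SpCas9 recognises weakly but sometimes sufficiently for this job. The precedent is slim and isn't from plants, so the protoplasts must decide. I'll mark both PAMs on the strand opposite the pegRNA protospacer, giving priority to those that the edit creates or that lie within ten bases of a changed protospacer position. Distant NGG guides get any spare slots. After replicate sequencing with untreated and pegRNA-only controls, I'll keep a guide only if it raises editing and stays below 1%.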